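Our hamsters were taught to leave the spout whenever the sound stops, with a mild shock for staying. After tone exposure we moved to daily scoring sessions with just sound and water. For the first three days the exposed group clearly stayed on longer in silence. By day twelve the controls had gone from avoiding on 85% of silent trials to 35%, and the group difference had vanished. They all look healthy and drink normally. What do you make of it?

This looks like extinction. With only sound and water in the scoring sessions, the hamsters have learned that staying on the spout in silence no longer brings a shock. The controls' fall from 85% to 35% is the giveaway, and once they stop avoiding, there is little room for a group difference. The early result is consistent with tinnitus, and its disappearance tells you nothing about recovery.

To confirm it, plot avoidance by session for each animal. Extinction gives a progressive decline, whereas an abrupt drop in everyone on one day would send me looking for new background noise or a sound system fault. Then give a few controls one or two sessions with the shock restored. Avoidance should return quickly. If it doesn't, check shock delivery and whether the silent trials are really silent, and make sure they aren't so thirsty that they drink regardless.

For this cohort, analyze the early sessions and show the whole curve, acknowledging that you chose the window afterward. Sessions taken to fall below a fixed avoidance level is another useful measure. Check hearing with ABRs too, since an animal that hears the sound poorly may also miss its offset.

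Next time, keep a limited shock throughout daily testing. Train to a stable criterion, then taper to at most half of failed silent trials, capped at ten shocks per session, using the lowest current that breaks spout contact. Match groups on baseline avoidance and leave the schedule unchanged after exposure in both. In rats, this can keep controls suppressed for weeks without erasing tinnitus-like licking. Pilot it in hamsters, checking that controls hold steady and the group difference lasts, since some animals may still learn to treat their tinnitus as silence.

If you must score without shock, taper further to a quarter of failed trials before exposure to slow extinction. Fix the scoring window in advance at about the first three sessions, keep them short, and use separate groups with their own controls for later time points. A two-choice task with rewarded sound trials and sparse, unreinforced silent probes is another way to follow individuals, though it takes longer to train.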